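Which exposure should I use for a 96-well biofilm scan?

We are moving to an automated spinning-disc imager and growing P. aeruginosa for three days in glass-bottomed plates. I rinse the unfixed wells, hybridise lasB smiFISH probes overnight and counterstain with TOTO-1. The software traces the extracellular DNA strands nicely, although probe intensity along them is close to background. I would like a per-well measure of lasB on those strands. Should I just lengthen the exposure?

A longer exposure will mostly collect more background. RNA on those strands is complexed with the DNA, probably as hybrids, so little probe can bind, whichever imager you use. You have to remove some of the DNA first.

Devote one plate to a titration. Assign columns to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I in 100 mM Tris, pH 7.5, with 25 mM MgCl2 and supplementary CaCl2. Give every well 30 minutes at 37°C, rinse once with nuclease-free water, and continue with your equilibration and hybridisation.

Have the software report strand continuity alongside brightness. Expect a severalfold gain somewhere around 0.05–0.1 mg/mL, with strands starting to break up at the top of that range. Use the weakest treatment that gives convincing signal on strands you can still trace. Those doses rest on limited evidence, so trust your own plate and repeat it for each enzyme lot.

On later plates, digest the knockout, scrambled-probe and FLAP-only wells exactly like the samples, or their darkness tells you nothing. Leave a few wells untreated to show the original architecture.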